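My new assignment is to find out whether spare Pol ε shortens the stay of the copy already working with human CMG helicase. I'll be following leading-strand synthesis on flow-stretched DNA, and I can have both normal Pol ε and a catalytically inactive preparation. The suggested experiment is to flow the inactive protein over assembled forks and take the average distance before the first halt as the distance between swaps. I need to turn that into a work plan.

A halt doesn't tell me that a swap occurred. The fork might be pausing, or its polymerase might have left unprompted. Even a short lifetime for Pol ε on plain DNA wouldn't help, as a polymerase can be fleeting alone and long-lived with its helicase. There are forks where inactive enzyme gets in only after the resident has gone. Whether human CMG–Pol ε is among them is something I'll have to measure.

Most of my effort should therefore go into the comparison. I'll assemble forks identically, wash thoroughly, and start separate chambers with buffer, inactive Pol ε, or the same concentration of normal Pol ε. Buffer gives me the resident's own stopping time. Normal enzyme shows what extra polymerase does when it is able to carry on copying.

Before using microscope time, I'll add the inactive preparation ahead of assembly. If that doesn't suppress synthesis, I need to verify the protein.

I'll also run timed gel samples with no competitor, normal enzyme and a dilution series of inactive enzyme. A single late sample would confuse eviction with blocked re-extension. Shortening from the outset that tracks dose would make me look for displacement in the washed chambers. Ordinary growth up to a common ceiling would make me suspect takeover of empty primer ends.

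For each trace, I'll record the lengths of uninterrupted runs, the total distance across pauses, and the time of the final stop. I mustn't discard runs for being unexpectedly long, because added polymerase can shift the measurement in that direction. I'll include CMG alone, with and without inactive Pol ε, to see whether unwinding itself changes.

My decision rule goes in the notebook now. Spare Pol ε counts as displacing the resident only if the inactive protein makes washed forks finish earlier than the buffer controls.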